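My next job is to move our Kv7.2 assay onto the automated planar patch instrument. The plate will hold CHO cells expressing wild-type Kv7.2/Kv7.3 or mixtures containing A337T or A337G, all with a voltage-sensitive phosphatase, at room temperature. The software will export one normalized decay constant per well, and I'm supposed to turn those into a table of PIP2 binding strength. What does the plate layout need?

I need wells with and without PIP5K for every channel, wild type included, and I must export current and capacitance to get pA/pF at +40 mV. These mutants fade slowly during depletion despite needing more PIP2, so the default export would make them look like strong binders. Extra synthesis through PIP5K exposes the shortage, and should lift wild type modestly too. I'll also program 10 seconds at +100 mV for decay and 30 at −20 mV for recovery. Wherever a slow mutant's low current catches up, I'll enter "higher PIP2 requirement, slowed response" and leave binding strength blank.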